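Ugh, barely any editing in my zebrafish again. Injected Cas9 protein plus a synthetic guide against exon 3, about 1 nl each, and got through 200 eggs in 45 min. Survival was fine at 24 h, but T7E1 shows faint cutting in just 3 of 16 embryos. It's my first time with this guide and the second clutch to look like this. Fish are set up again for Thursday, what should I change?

My best bet is a weak guide, with late injection possibly contributing. For Thursday, try two or three new guides if you can get them in time, and inject a proven guide into some siblings using the same Cas9. A tyrosinase guide is ideal because you can score pigment loss at 48 hours. If that works and exon 3 stays poor, suspect your guide or assay. If both fail, look at the protein and delivery.

Make the complex fresh from a new Cas9 aliquot, at about 5 µM protein (roughly 800 ng/µl) with an equal amount or slight molar excess of guide. Warm it at 37 °C for five minutes and add phenol red to 0.05%. About 300 mM KCl helps keep it soluble. If your guide is a crRNA, anneal it to tracrRNA first, with five minutes at 95 °C followed by cooling on the bench.

If all 200 eggs came from one spawning, the last were probably already dividing. Pull dividers one tank at a time and inject each batch within about 20 minutes, aiming into the cell. Calibrate in oil, where 1 nl is a drop about 125 µm across, and recheck between batches. Keep early and late embryos separate, since better editing in the early ones points to timing.

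Before Thursday, Sanger sequence the amplicons you already have, alongside uninjected siblings or the parents. A polymorphism in the target or PAM could explain both clutches, and is common in zebrafish stocks. Analyzing the traces with ICE or TIDE will also show whether T7E1 is underreporting, as it often does with single base indels.

If new guides won't arrive in time, run the old one beside the control anyway, and drop it if it still lags. For F0 phenotypes, pool three guides at the same total concentration. For a stable line, raise the best batch, because modest editing can still give founders if you screen more adults.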